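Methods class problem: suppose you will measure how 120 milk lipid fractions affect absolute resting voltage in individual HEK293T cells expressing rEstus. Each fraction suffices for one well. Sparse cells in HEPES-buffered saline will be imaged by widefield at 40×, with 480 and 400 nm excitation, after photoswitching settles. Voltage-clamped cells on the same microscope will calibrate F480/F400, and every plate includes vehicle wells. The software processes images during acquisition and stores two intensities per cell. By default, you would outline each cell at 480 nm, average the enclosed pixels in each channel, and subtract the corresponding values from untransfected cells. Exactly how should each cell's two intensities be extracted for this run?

Since you keep only two numbers per cell and cannot repeat a well, anything mixed into those numbers is permanent. The ratio cancels expression level, and waiting deals with photoswitching, so the main question is which light belongs in it.

Your default outline includes sensor in the endoplasmic reticulum, Golgi and endosomes, which fluoresces without reporting plasma membrane voltage. Clamp calibration absorbs the average internal contribution, but not its variation between cells. Lipids can also change endocytosis and cell shape, shifting that contribution in a way that vehicle wells cannot reveal. Restricting measurement to the cell's rim costs photons and will not exclude all out-of-focus light, but sparse cells at 40× have edges clear enough to enrich substantially for membrane signal.

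The fractions may contribute light of their own. Lipid droplets scatter, and oxidation products can fluoresce, particularly under 400 nm excitation, both in the bath and after entering membranes. Subtracting untransfected cells that never saw the fraction would leave this signal in the denominator, where it would look like depolarization. Your blank must therefore come from the same well. Outlining at 480 nm adds a smaller bias, because brightness there depends on voltage, so the boundary should follow the edge's position without a fixed brightness threshold.

The default carries a real risk of reporting sensor distribution or lipid fluorescence as voltage, so change it before the run. Locate each cell's edge in a transmitted-light image and take a band about one micrometer wide along it, excluding cell contacts, droplets and bright internal patches. Average exactly those pixels at 480 and 400 nm, and subtract nearby cell-free background in each channel. Then subtract the median, identically measured rim signal of untransfected cells in that same well, mixing some in at plating if necessary. Store those two corrected means, and extract the voltage-clamp calibration the same way.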